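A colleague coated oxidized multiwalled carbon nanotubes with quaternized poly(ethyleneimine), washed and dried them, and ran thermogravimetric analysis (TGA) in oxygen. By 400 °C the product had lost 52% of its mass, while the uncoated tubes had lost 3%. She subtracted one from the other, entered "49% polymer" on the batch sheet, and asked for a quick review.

That figure could be two to three times too high. Coated tubes appear to burn with their polymer at temperatures that bare tubes survive, so subtracting the blank still leaves nanotube carbon counted as coating. She should obtain CHN elemental analyses of the product, the starting oxidized tubes and the same quaternized polymer. With N as nitrogen mass percentage, polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes). Early burning is inferred from limited evidence, but a result far below 49% would point to it in her batch.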